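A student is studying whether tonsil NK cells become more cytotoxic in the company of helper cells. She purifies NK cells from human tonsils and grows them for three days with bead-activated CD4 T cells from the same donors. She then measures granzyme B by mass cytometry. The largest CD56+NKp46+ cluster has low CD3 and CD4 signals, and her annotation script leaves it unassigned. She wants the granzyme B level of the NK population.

**1. How can such a cluster arise?**
NK cells touching activated T cells can take up their CD3. Dim CD4 probably arrives the same way, although that is inferred. A script requiring NK cells to lack both markers can therefore discard real ones, probably including those that received help.

**2. Which cells should she measure?**
She should gate live singlets tightly and select CD56+ cells expressing NKp46 or CD16. Only then should she inspect CD3 and CD4, retaining negative and dim events and excluding those as bright as T cells from the same well. Events bright for both lineages suggest conjugates. She should measure granzyme B with this inclusive gate in every condition and report each donor's loss under strict gating as 1 − (strict count/inclusive count).

**3. How can she confirm the assignment?**
Evidence is limited, and tonsil cells need their own check. She can repeat the culture by flow cytometry with NK cells labelled with CFSE before mixing, then sort the dye-positive, CD3-dim events and confirm by microscopy that they are single cells.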